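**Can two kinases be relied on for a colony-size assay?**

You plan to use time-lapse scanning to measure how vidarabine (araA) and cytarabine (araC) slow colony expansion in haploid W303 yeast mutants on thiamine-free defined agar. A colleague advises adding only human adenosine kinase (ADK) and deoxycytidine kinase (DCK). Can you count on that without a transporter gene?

Yes. ADK plus DCK makes W303 sensitive to both drugs on this medium. The cells already take up enough drug, and the human enzymes provide the activation they lack.

Integrate both kinase genes and leave out the transporter hENT1. Then find working doses on your scanner by testing DMSO and roughly 10–400 μM of each drug against unmodified yeast, the two-kinase parent and its Pol δ proofreading mutant for five days. Scan your panel at a concentration that slows that mutant while sparing the parent, and at a higher one for subtler defects.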